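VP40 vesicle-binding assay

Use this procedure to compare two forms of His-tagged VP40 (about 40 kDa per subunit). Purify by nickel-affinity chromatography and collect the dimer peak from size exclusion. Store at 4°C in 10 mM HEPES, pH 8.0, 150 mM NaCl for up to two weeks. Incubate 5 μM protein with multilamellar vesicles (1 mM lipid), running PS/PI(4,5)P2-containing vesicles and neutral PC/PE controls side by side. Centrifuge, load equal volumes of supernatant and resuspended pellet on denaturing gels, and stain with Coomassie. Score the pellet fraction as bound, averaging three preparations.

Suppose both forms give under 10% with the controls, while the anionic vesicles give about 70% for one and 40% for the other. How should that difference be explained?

Vesicle sedimentation was developed for soluble peripheral membrane proteins. It relies on the protein staying in solution unless carried down by lipid, and on the vesicles pelleting comparably for each sample. VP40 is a peripheral protein, but it also self-associates, so the first assumption deserves examination.

Aggregates formed during storage could reach the pellet without binding. To explain the difference, however, they would have to account for about 30 percentage points of one form. Both forms undergo the same incubation and spin with PC/PE vesicles and give under 10%, which caps that contribution well below what is needed. Free dimers, and even octamers, are also far smaller than multilamellar vesicles. Both forms meet the same vesicles, so incomplete lipid recovery should affect them similarly.

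VP40 can also oligomerise once on an anionic membrane, and multilamellar vesicles expose only part of their lipid. The pellet fraction can therefore reflect packing and assembly as well as initial affinity. This limits conversion to a dissociation constant, but the protein is still membrane-bound, and the 70% result shows that the vesicles can hold more than the weaker form delivers.

The difference is best explained as real: both forms bind anionic membranes selectively, and the form giving 70% associates more effectively with PS/PI(4,5)P2 vesicles under these conditions than the form giving 40%. Subtracting the small background leaves that ranking intact. A lipid titration would be needed only to put an apparent affinity on each form.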